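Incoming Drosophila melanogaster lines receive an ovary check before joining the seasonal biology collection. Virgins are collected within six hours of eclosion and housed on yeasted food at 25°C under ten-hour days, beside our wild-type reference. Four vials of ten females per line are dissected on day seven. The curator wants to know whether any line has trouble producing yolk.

1. Read the holding temperature first, since it determines whether one date is enough. When newly eclosed females live near 11°C under short days, yolk appears early, becomes scarce around three weeks and later returns, so each strain needs a series of dates. These lines are at 25°C, where short days do not induce that dormancy.

2. Keep the day-seven dissection. Healthy, fed females should all have yolk by then, so weeks of further sampling are unnecessary.

3. Mark a female positive when at least one egg chamber has reached stage 8, the start of yolk deposition. Write down the furthest stage as well, because a line could begin eggs without finishing them.

4. Examine the reference flies before judging the others. Missing yolk there calls for a check of food, handling and scoring.

5. Divide positives by females dissected, and list each vial separately so that one bad vial is visible.

6. Flag lines that fall consistently below the reference, and repeat with fresh virgins to confirm the defect.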